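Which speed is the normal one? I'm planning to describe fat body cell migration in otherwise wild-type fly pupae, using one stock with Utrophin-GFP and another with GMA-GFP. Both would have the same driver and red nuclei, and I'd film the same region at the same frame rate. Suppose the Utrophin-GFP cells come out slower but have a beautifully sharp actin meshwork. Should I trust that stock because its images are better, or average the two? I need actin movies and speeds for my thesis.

Use neither value as your normal speed, and repeat the measurement with LifeAct-GFP alongside siblings that have no actin reporter.

Both of your reporters can change speed in pupal fat body cells while labelling actin well. The faster stock is therefore not necessarily the normal one, and averaging two possibly biased values won't recover the baseline. The sharp meshwork is no reassurance either. Utrophin-GFP can slow these cells and produce a dense, unusually stable meshwork, with circular actin structures deeper inside. Stabilization may explain the slowing, but so might the line's expression level, insertion site or background.

LifeAct-GFP can label these cells without a detectable change in speed. That doesn't rule out a small effect or vouch for every line, so check yours as you collect the data.

1. Set up a cross at 25°C in which the pupae you film all carry Lsp2-Gal4 and NLS-mCherry, and only some inherit UAS-LifeAct-GFP.
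2. Decide how much bias your thesis could tolerate before you look at any speeds.
3. Film nuclei by widefield microscopy at 5-minute intervals for 3 hours, beginning 16 hours after puparium formation. Use one body region throughout, because abdominal cells are slower than head or thoracic cells.
4. Run automatic tracking, fix or discard bad tracks, and keep those of 1.5–3 hours.
5. Calculate one mean speed per pupa. Get a 95% confidence interval for reporter minus reporter-free speed, for example from Welch's t procedure on those means.
6. Assess the cortical waves by eye, as there will be signal away from the cortex too.

If the whole interval lies within your tolerance, report the LifeAct-GFP speeds with the movies. If it is too wide to tell, film more animals. If speed has shifted, lower the expression and retest, or give the reporter-free siblings' speed as the normal value.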